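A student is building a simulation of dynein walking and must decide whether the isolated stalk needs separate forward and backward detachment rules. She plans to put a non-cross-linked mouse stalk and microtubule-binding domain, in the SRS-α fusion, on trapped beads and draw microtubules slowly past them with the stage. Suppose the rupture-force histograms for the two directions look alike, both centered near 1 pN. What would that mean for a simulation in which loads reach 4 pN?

**1. Would matching histograms justify a single detachment rule?**

No. This fusion shows no detectable asymmetry in slow ramps, yet it detaches faster forward when loaded by square-wave trap jumps. The backward rates agree, and the forward rates are higher with jumps. Her simulation would inherit the outcome of whichever assay she happened to choose. The sudden load might alter how the bond breaks, or the assays might sample an unchanged bond differently, for instance if ramps end too early to reveal asymmetry at higher forces.

**2. What should she measure and calculate before writing the rule?**

She needs rates from both protocols on one preparation. For ramps, she keeps the trap stationary and sweeps the stage each way at a nominal 5.6 pN/s, using about 0.025 pN/nm and 225 nm/s. She retains attachments that begin unloaded and fits a line to the last 200 ms of each to find the real loading rate, r(F). From the rupture-force probability density p(F) and the surviving fraction S(F), she obtains k(F) = r(F)p(F)/S(F) above 0.5 pN.

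For jumps, she converts lifetimes at each plateau force into rates. She then plots the two assays together for each direction, comparing only where both have plenty of events. Without such a range, the comparison decides nothing.

**3. How should the comparison shape the simulation?**

Agreement would let her use jump rates within the shared range. Given a mismatch, she can try lengthening only the jump's rise time at one plateau force, confirming that few bonds fail on the way up. Movement toward the ramp rates would support loading history, whereas no movement would point to other differences between the assays. With a mismatch, she should run the simulation with each set of rates over the forces it covers, and report any resulting difference in walking as protocol dependent.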